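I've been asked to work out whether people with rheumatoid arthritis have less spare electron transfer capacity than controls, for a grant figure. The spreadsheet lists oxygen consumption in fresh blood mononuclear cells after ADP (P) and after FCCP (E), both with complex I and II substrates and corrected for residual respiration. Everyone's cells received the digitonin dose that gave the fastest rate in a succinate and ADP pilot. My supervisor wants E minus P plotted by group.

These rates arise after detergent opens cells to ADP, so they depend on its dose. Too little understates P, and too much suppresses E before suppressing both. That pilot titration is biphasic in these cells and peaks at an overdose, so my differences could be artificially negative.

Before plotting, I'll flag E/P or P/E below 0.8 and request full runs on healthy cells at several lower doses. I want the dose keeping both rates high and nearly equal. If ours was excessive, we need fresh measurements. Unusual patients get retested at neighboring doses, because their imbalance might be real.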